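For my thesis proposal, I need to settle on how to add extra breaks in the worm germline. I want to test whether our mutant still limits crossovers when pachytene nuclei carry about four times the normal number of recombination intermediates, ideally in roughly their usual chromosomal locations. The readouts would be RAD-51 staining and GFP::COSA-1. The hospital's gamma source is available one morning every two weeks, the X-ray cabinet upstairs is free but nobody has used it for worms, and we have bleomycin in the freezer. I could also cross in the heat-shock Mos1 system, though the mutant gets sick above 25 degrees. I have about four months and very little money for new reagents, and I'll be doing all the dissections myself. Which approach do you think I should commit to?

Commit to the X-ray cabinet. It gives you adjustable doses without heat shock, and free access lets you stagger dissections. Keep the dose modest, since RAD-51 foci tend to keep their usual bias toward the arms up to about 30 Gy but lose it by 60 Gy. At roughly 0.7 extra foci per nucleus per Gy after one hour, quadrupling a baseline of five takes 20 to 25 Gy. These are wild-type gamma values that may not hold in every lab, so check them in your pilot.

1. Ask the cabinet's manager for the dose rate at plate height, then keep the shelf, voltage and filter constant.
2. Expose wild-type and mutant adults, 20 to 24 hours past L4 at 20°C, to 0, 10, 20, 30 and 45 Gy.
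3. Stain RAD-51 at one and four hours, and choose the dose giving four times each strain's untreated mid-pachytene count. Foci reflect repair speed as well as break number, so check both times. At that dose, trace co-stained axes and compare the share of foci in the outer thirds with untreated controls.
4. Score late-pachytene COSA-1 at eight and about 24 hours, since nuclei already in late pachytene at exposure have designated their crossovers. Wild type should stay near six.
5. Collect three replicates, each with about 100 nuclei from at least five gonads per condition, and score blind.

Allow a month for the pilot. If the cabinet cannot deliver your dose within about 30 minutes without warming the plates, switch to the gamma source, and reserve a slot now as insurance. Bleomycin uptake is too variable for a fourfold target, and Mos1 cuts at only one site.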